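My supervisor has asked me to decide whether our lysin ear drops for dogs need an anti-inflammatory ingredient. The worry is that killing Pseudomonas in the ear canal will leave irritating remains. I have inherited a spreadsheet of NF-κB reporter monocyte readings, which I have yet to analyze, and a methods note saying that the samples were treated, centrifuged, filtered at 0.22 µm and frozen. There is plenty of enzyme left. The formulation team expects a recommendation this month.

Before opening that spreadsheet, I should ask whether its samples resemble what an ear would encounter. The ear gets all the debris, whereas these monocytes got only what crossed a membrane. With lysin-killed bacteria, that difference can turn clear activation into background. Low readings could therefore persuade me to omit an ingredient we need, and a lively control from filtered, untreated broth would not rule that out.

The likely culprit is debris clumped together by the enzyme, although that has not been shown directly and may not apply to ours. I need fresh, unfiltered material to find out.

1. I will wash the bacteria into endotoxin-free buffer and work out an exposure that leaves nothing culturable.
2. I will divide the treated batch into whole lysate, supernatant and filtered supernatant. My provisional, unvalidated spin will be five minutes at 6,000 × g.
3. To establish sterility, I will neutralize the lysin in 100 µL from each and plate it at least overnight at 37°C. This detects about 10 CFU/mL. Any colony sends me back to more enzyme or fewer bacteria.
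4. After resuspending, I will add 20 µL to 180 µL holding around 50,000 monocytes, at several dilutions in triplicate, and leave them for 20 hours under effective antibiotic cover.
5. Alongside, I will run vehicle, lysin by itself, untreated filtrate and reference agonists. I will also measure viability so that I don't mistake dying cells for calm ones.
6. With signals divided by vehicle, I will calculate the loss at each processing step as (fold before − fold after) / (fold before − 1), using only linear readings that start well above baseline.

My recommendation will rest on the whole lysate if either step loses activity. Clear activation would justify testing an anti-inflammatory in the drops. A quiet result with healthy monocytes would count against that need, though it cannot guarantee comfort in a dog's ear. I will label the inherited readings as filterable activity only.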